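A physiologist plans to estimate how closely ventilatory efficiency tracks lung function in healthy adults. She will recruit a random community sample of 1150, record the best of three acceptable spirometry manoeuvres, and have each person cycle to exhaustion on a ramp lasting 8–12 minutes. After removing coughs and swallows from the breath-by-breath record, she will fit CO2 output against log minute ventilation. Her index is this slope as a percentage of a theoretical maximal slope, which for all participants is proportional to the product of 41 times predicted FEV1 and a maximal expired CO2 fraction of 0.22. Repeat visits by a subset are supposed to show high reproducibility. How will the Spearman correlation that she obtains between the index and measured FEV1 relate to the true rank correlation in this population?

The first thing I would ask is whether the two assumed constants could distort the ranking. Maximal ventilation is not exactly 41 times FEV1, and 0.22 is a theoretical ceiling for expired CO2. But both multiply everyone's denominator by the same amount, so the index is simply a constant times the fitted slope divided by predicted FEV1. Replacing 41 with 35, or halving 0.22, would change every percentage without moving anyone's rank. No error in those constants, however large, can alter Spearman's coefficient.

Measurement noise could matter, because it shuffles ranks and pulls a correlation towards zero. Here the slope is fitted to many cleaned breaths from a full ramp, best-of-three FEV1 is very repeatable, and the repeat visits are taken to show high reproducibility. As a rough illustration, reliabilities of 0.90 for the index and 0.95 for FEV1 would shrink a true correlation of 0.30 to about 0.28. Reliability would have to be much poorer to change her conclusion.

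It may also look circular that FEV1 appears on both sides. However, the denominator uses predicted FEV1, so errors in the person's spirometry do not enter the index. Predicted and measured FEV1 do share a dependence on age, sex and height, and dividing by the prediction removes much of that variation from the slope. This affects what the index means, but it applies equally in the population and in her sample, so it does not bias the estimate.

Her Spearman correlation should therefore be close to the true rank correlation between this index and FEV1 in healthy adults able to complete the test, with at most slight attenuation towards zero. With 1150 people, the 95% interval will be roughly ±0.06 for a weak or moderate correlation. She can proceed as planned.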